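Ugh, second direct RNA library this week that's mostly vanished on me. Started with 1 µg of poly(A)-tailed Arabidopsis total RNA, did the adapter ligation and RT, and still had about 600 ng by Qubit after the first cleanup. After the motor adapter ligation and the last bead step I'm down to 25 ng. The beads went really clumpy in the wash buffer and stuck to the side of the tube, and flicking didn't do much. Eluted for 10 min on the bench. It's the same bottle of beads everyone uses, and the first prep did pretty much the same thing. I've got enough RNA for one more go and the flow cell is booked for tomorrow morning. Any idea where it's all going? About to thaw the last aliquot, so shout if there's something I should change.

Hold off thawing for a moment. My best bet is that the library is still on those clumped beads. Motor-loaded libraries can clump and elute poorly, so resuspend gently with a wide-bore tip, keep the pellet from drying, and elute for 20 minutes with occasional flicking. If you still have the old beads, re-elute them now for 10 minutes at 37 °C and Qubit that.

The next suspect is binding. The last cleanup uses a much lower bead ratio, so a tired or poorly mixed bottle can pass the first and fail the second. Test yours on RNA ladder at the final ratio, or borrow fresh RNAClean XP, warmed and well vortexed. Pipette the volume carefully, and use only the kit wash buffer at this step, never ethanol.

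Also check that both readings used the same Qubit assay. The library is an RNA:cDNA hybrid, normally measured with dsDNA HS, and switching assays can exaggerate the loss.

On this run, keep the beads, supernatant and washes. Material in a second elution points to sticking, while material recovered from the supernatant with extra beads points to binding.

If you get 25 ng again, load it all, since it should still give useful data at lower yield. Keep today's library cold too, as you could pool them if they're the same sample.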